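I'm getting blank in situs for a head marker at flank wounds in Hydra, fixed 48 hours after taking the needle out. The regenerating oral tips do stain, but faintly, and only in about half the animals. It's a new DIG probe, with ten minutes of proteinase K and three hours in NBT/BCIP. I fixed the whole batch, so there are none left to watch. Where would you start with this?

Start with the staining. Nearly every oral tip should be convincing by 48 hours, so your blank flanks can't be interpreted yet.

Using spare fixed animals, run a proven probe alongside yours and develop until background appears, overnight at 4°C if needed. Underdevelopment is my first bet. If only yours stays weak, check its integrity and DIG incorporation, then increase the concentration or remake it. If both do, compare 5, 10 and 20 minutes of proteinase K at 10 µg/ml, with fresh antibody and substrate. If everything is already stained, try fresh substrate on any not yet postfixed or dehydrated.

Once tips stain strongly, score at least 30 flanks, since often only a minority form heads. If they stay blank, check your strain, as AEP may form no heads at flank wounds, unlike Basel or 105. Next time, fix some at needle removal and keep 20 alive for four days to confirm induction.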